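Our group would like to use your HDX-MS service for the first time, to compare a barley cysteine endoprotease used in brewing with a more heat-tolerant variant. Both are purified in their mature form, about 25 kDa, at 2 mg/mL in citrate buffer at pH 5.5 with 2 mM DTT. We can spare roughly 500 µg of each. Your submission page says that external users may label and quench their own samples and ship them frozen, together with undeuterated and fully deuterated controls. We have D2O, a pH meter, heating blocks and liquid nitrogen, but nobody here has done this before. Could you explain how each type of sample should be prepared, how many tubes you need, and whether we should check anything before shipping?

Prepare 18 tubes per protein: triplicates of four time points and both controls. First inhibit both enzymes with twofold excess E-64 for 30 minutes to prevent self-digestion, which may occur even in guanidine (you will be comparing inhibited forms).

1. For labeling, mix 3 µL protein with 27 µL matching D2O buffer (meter reading 5.1) at 25 °C for 0.5, 5, 50 and 240 minutes.
2. For undeuterated controls, use H2O buffer.
3. For fully deuterated controls, label overnight with 6 M deuterated guanidine.
4. Quench with 30 µL ice-cold acidic phosphate containing TCEP to reach pH 2.5, matching final guanidine throughout. Freeze immediately in liquid nitrogen and ship on dry ice.

Beforehand, confirm inhibition by activity assay and quench pH on blanks, and check by gel that the overnight control stays intact. Send us pilot controls first, with and without E-64, to check coverage. Self-cleavage can remove peptides from the uninhibited tubes, while covalently bound E-64 can hide the catalytic peptide.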